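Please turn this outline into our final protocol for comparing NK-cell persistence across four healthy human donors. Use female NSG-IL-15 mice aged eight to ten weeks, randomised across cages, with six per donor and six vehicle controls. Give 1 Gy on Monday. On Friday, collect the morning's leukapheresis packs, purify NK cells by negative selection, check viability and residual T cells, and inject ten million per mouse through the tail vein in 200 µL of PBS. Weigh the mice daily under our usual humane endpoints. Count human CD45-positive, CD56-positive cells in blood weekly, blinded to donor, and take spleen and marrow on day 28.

Six mice at ten million cells each means I need sixty million NK cells per donor, or about eighty million with overage. A full leukapheresis pack holds several billion mononuclear cells, so even at 5% NK cells and half lost in purification, I should have enough. The suspension comes to fifty million per mL, which is manageable for small lymphocytes, and 200 µL suits a 20 g mouse.

The four days between irradiation and injection give me brief pause. These mice are radiosensitive, but 1 Gy is comfortably sublethal, and they have no lymphocytes that could rebound and reject the graft. Mature NK cells should depend mainly on the continuously supplied human IL-15. Any effect of the interval is shared by all four donors, so I see no reason to move either day.

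Residual T cells could cause graft-versus-host disease or contribute CD56-positive events. At 1% contamination, though, I would transfer only a hundred thousand, against the millions normally used to provoke disease within a month. I think that risk is small, and the purity check and daily weights should flag an unusual donor. Weekly bleeds of about 50 µL take under 4% of blood volume, while spleen and marrow will help distinguish loss from redistribution.

I will run the protocol as outlined. Thirty female NSG-IL-15 mice aged eight to ten weeks will be randomised across cages, six per donor and six to vehicle, and given 1 Gy on Monday. On Friday, day 0, I will purify NK cells from that morning's packs by negative selection, check viability and residual T cells, and inject ten million in 200 µL of PBS by tail vein, giving controls PBS alone. I will weigh daily under our usual humane endpoints, count human CD45-positive, CD56-positive blood cells blind on days 7, 14, 21 and 28, and take spleen and marrow on day 28.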